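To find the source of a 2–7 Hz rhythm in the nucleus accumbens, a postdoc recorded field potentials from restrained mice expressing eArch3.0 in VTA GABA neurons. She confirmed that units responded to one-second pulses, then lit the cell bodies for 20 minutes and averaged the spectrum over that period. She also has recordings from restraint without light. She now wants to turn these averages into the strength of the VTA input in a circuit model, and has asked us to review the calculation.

Most people would first fit the input strength to the average loss of power under light. That assumes the input stayed suppressed for 20 minutes. With eArch3.0, these neurons can begin recovering within the first minute, however well they respond to pulses, so the model could assign a small weight to an important connection.

Before fitting, she should calculate remaining firing as 100 × light-on rate / light-off rate, with both measured during restraint. Bins should span seconds in the opening minute and minutes thereafter. She should test each against 100% with Bonferroni-corrected one-sample tests and compare early with late suppression. A return toward 100% makes the session average unsuitable. The rhythm's time course offers supporting evidence during restraint, but spikes are the direct measure.

For the sustained measurement, she should use eNpHR3.0 with continuous 532 or 561 nm light at about 10 mW, alongside light-matched fluorophore controls. Its effect can last half an hour. Support for this choice is limited and other labs' results are mixed, so she should repeat the persistence check. The model should then use the measured firing reduction, since silencing may be incomplete.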